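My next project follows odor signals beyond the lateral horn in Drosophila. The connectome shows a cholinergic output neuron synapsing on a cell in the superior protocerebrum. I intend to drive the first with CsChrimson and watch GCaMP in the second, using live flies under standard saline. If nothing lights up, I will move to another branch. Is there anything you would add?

Add a retest before moving on. Inhibition completely hides the calcium response in the male LC10a-to-aDN visual pathway. Could it do that in your olfactory branch? My guess is that it could, and checking is cheap. Soak the brain for 15 minutes in 50 µM CGP54626 plus 150 µM picrotoxin, also trying 300 µM. Stimulate in that bath while imaging the contacted dendrites. Picrotoxin can provoke spontaneous events, so trust only time-locked rises missing from both vehicle flies and treated flies reared without retinal. Keep the branch on your list until you have done this.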